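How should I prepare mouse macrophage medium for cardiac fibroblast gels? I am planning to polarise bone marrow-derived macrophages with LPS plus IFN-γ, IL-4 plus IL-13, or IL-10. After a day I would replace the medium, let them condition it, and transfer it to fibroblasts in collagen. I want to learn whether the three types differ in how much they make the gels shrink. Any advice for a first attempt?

Best answer: Keep the medium you were going to replace. In at least one human monocytic line, tested on dermal fibroblasts, medium from the polarisation day produces subset-specific compaction, whereas medium made after washout shows no clear differences. Your primary mouse cells and cardiac fibroblasts may behave otherwise, but a flat result from late medium alone would not establish equivalence.

Harvest at 24 hours, wash, and harvest fresh medium at 48 hours. Alongside, leave each set of stimuli in medium without cells for 24 hours. You need these because the first harvest contains the stimuli, and LPS plus IFN-γ changes dermal gel compaction unaided. Add a plain-medium group, give everything the same serum, and measure at 72 hours.

Use the second harvest if it separates your types. If only the first does, and the stimuli alone do not reproduce it, measure its cytokines across three batches and try stimulus-free mixtures at your own mean concentrations. Check that adding the stimuli back mimics the first harvest better than stimuli alone. For your first attempt, cast enough gels for both harvests and all the controls.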